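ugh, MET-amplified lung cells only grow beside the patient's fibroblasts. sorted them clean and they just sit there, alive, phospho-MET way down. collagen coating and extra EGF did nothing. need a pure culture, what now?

My best bet is that the fibroblasts supply HGF, which some MET-amplified cells still need, even with serum and EGF. Evidence is mixed, so test yours. Try recombinant human HGF from plating at 25 to 50 ng/mL, plus wells at 0 and 250, refreshed every two days, and keep the cells dense.

Alongside that, test 50% filtered, 48-hour fibroblast-conditioned medium, with and without an HGF-neutralizing antibody. Check phospho-MET at 15 minutes and growth over a week. If HGF rescues them and the antibody blocks the conditioned medium, you have your answer. Keep the lowest effective dose, and test any inhibitors with and without HGF, since stalled cells can look resistant. If only conditioned medium works, just keep using it.

If neither works, they may need contact or fibroblast matrix. Grow them on irradiated fibroblasts with 10 µM Y-27632 and remove the feeders before experiments.

Keep the co-culture going and freeze some now. Also confirm that the sorted cells carry the amplification, now and after expansion, since sorting can enrich normal epithelium.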